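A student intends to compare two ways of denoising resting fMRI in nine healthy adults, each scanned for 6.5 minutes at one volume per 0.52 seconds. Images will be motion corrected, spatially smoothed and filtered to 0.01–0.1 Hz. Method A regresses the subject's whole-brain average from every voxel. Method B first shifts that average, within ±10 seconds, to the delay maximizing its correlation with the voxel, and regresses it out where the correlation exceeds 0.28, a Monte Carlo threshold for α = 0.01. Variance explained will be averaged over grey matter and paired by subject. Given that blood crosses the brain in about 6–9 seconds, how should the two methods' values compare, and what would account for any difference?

Method B should explain more grey matter variance than Method A, probably in most or all nine subjects, mainly because it accounts for differences in blood arrival time.

Much of the whole-brain average at these frequencies is a systemic fluctuation that travels with the blood, reaching different voxels seconds apart. Method A fits well only where the voxel is nearly in step with the average. For a 0.05 Hz component, a three-second offset is 54 degrees of phase, so an unshifted regressor captures only about 35% of the variance that an aligned one would. Method B recovers that loss, gaining most in early-filling and late-draining regions and little near the average delay.

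Choosing the best delay also improves a fit by chance, so could that explain the advantage? A 390-second scan with a 0.09 Hz bandwidth has roughly 70 independent samples, and such slow signals offer only a few independent shifts within ±10 seconds. An unrelated signal would typically reach a best correlation of roughly 0.1 to 0.2, below the threshold. Even if 5% of voxels passed by chance, each losing about 10% of its variance, the average would be only half a percentage point. Where the signal is real, fitting one extra parameter adds roughly another point at most. Both are small beside the gain from realigning a strong shared fluctuation, so a substantial advantage for B reflects better removal of the delayed circulatory signal.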